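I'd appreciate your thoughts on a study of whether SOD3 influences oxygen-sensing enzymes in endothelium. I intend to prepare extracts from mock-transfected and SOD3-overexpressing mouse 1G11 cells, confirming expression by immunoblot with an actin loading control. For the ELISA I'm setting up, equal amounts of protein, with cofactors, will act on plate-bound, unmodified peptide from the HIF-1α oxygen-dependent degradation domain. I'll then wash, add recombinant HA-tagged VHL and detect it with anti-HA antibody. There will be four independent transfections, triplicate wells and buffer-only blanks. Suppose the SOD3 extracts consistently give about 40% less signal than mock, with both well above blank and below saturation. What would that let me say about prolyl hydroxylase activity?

VHL binds this peptide appreciably only after proline hydroxylation, so signal above blank reports hydroxylation by the extract. Washing removes soluble extract before VHL and antibody arrive, limiting interference with detection.

Some material could remain, however. Endogenous VHL might occupy hydroxylated sites, or SOD3 might adhere to the plate. Either would have to mask roughly 40% of the available sites selectively in SOD3 wells. That is unlikely on a blocked surface, given scarce endogenous VHL and no expected affinity of SOD3 for the peptide.

The cofactors also have side reactions. Iron and ascorbate generate superoxide and peroxide in air, so SOD3 carried in the extract could alter the reaction's redox conditions. However, both extracts already contain intracellular dismutases, and the cofactors are supplied in excess, making a large additional effect unlikely. Adding purified SOD3 to mock extract would test this if the mechanism matters.

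The result would support lower HIF prolyl hydroxylase activity per unit protein in extracts from SOD3-overexpressing cells. The reduction is about 40% in blank-corrected signal, and translates into a similar fall in activity if the response is linear. It would not identify the isoform, distinguish less enzyme from less active enzyme, or directly measure hydroxylation in intact cells.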